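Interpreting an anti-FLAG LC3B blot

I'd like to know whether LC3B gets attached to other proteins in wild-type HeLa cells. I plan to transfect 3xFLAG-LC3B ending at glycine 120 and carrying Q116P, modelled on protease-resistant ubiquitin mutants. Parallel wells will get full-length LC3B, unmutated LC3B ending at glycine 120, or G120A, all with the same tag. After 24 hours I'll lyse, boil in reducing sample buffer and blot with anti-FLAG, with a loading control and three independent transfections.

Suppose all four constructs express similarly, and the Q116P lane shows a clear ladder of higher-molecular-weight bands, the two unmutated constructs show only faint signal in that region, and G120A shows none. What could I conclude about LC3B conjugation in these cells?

Let's line up what differs between the lanes. The tag, cells and expression level are matched, so antibody background or simple aggregation of overexpressed protein should also appear with G120A. Boiling with reductant removes noncovalent complexes and the ATG7 and ATG3 thioesters, while lipidated LC3B runs close to the free protein. A ladder well above it therefore points to stable attachment to proteins.

Now we ask whether Q116P changes only removal. A proline near the C-terminus should hinder ATG4, but might also misfold the protein or redirect its transfer, and G120A on an otherwise normal protein would not cancel that effect. For this to explain everything, though, unmutated LC3B would have to form no conjugates. Instead, both unmutated constructs give faint signal where G120A gives none. That is what we expect if attachment occurs normally, requires glycine 120 and is quickly reversed. The full-length lane also argues that supplying a pre-exposed glycine is not what creates it. A Q116P/G120A double mutant would test glycine dependence directly, and a matching ladder from unmutated, glycine-ended LC3B in ATG4-deficient cells would check that the targets are the same.

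One other difference may not cancel: ATG4 can keep stripping unmutated conjugates after lysis while sparing Q116P ones. That would widen the contrast without creating the ladder, and we can prevent it with N-ethylmaleimide or direct lysis in hot SDS.

We can reasonably conclude that tagged LC3B becomes covalently attached to other proteins in wild-type HeLa cells, and that the conjugates are normally scarce, most likely because ATG4 proteases remove them. Q116P makes them visible by letting them accumulate. Its ladder does not measure how much endogenous LC3B is conjugated, and identifying the partners would take a denaturing FLAG pull-down.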